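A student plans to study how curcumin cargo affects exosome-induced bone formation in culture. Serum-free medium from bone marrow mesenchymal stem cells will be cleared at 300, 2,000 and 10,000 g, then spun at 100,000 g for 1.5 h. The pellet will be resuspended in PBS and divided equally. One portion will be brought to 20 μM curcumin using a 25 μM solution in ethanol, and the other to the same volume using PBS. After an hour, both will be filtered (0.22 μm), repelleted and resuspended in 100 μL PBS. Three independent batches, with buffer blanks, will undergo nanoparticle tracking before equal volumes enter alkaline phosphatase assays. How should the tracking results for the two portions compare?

Reaching 20 μM from a 25 μM stock requires four volumes of stock per volume of exosomes, so that portion spends an hour in 80% ethanol. Curcumin itself might subtly alter vesicle size or charge, but this much ethanol dissolves membrane lipids and precipitates proteins. Filtration and repelleting will then discard much of the wreckage.

Tracking should show far fewer particles in the curcumin portion in all three batches, with those remaining largely irregular debris or aggregates. The PBS portion should retain its usual peak at roughly 100–150 nm. Equal volumes would therefore confound cargo with vesicle destruction. The student should use a concentrated stock, such as 2 mM (1% final ethanol), and match the control's solvent.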